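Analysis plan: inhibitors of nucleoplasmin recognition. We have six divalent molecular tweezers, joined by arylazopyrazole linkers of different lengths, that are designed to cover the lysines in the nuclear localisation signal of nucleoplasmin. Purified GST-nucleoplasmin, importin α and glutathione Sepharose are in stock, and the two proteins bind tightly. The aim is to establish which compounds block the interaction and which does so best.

Tweezers of this kind can adsorb to glutathione Sepharose, depleting free inhibitor or tethering importin to the beads. A pull-down could therefore favour whichever compound does not stick, so our primary comparison will use fluorescence anisotropy in solution.

We will preincubate 50 nM Cy5-labelled signal peptide in PBS with solvent or 20 µM compound, checking solubility. Compound goes first because displacing a tight complex may fail. Importin will then be titrated in on a fixed schedule, from a stock containing matching peptide and compound concentrations.

We will fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total importin, and r0 and rmax are the free and saturated anisotropies.

Compounds will be ranked by apparent KD divided by solvent KD, with unresolved confidence intervals treated as ties. Total intensity and free-dye controls will flag optical artefacts. Supporting evidence is limited to one compound series, so we will test adsorption ourselves using bait-free beads, importin and each compound.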